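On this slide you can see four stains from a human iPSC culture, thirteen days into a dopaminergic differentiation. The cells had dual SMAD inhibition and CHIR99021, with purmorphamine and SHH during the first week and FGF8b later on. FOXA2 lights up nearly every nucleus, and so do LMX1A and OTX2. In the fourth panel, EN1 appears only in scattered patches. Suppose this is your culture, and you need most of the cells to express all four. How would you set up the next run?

Pictures like these arise because cells acquire their identity in stages. The first three markers spread early, while midbrain patterning is still under way. You see FOXA2 everywhere, you conclude that Hedgehog has done its work, and you wash out the agonist. Yet EN1 can still respond to it. Leave purmorphamine in, and that fourth panel can fill in considerably while the other three look just the same. Most of us would reach for WNT or FGF8 here. Please put Hedgehog duration beside them.

Here is a starting schedule. On day 0, use Neurobasal with B27, 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR. Titrate the CHIR so that OTX2 transcripts dip a little without GBX2 coming on. On day 1, add 2 µM purmorphamine and 100 ng/mL SHH, and keep both to the end of patterning. Starting them on day 0 can cost you LMX1A. Drop SB431542 on day 5. Include 100 ng/mL FGF8b from day 9, raise CHIR to 7 µM from day 11, and carry on to day 16.

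Now, the duration effect has had little replication, and protocols with an early WNT boost may gain little from it. So check it in your line. In at least three differentiations, run one week of purmorphamine beside continuous purmorphamine, changing nothing else and harvesting together. Count cells with both EN1 and LMX1A, and divide by all nuclei. Why count? Because more RNA could simply mean that the same few cells are making more. Keep the schedule that wins consistently with FOXA2 and OTX2 intact, and only then tune harvest day and the CHIR boost, one at a time.

Finally, remember that anterior hindbrain has EN1 too. You want OTX2 in those same cells, little GBX2 or KROX20, and, after maturation, TH-positive neurons that still express EN1 and FOXA2.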